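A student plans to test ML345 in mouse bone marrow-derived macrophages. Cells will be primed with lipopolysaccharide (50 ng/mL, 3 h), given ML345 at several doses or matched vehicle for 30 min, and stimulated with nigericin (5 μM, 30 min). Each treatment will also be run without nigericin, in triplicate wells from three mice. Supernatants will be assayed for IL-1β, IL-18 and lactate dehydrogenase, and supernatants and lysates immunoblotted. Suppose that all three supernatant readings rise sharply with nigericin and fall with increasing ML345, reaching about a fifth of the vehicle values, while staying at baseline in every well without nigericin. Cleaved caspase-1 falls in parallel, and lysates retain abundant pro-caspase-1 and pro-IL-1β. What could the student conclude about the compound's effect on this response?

The telling detail is that lactate dehydrogenase falls along with the cytokines. A compound can lower cytokine release simply by killing macrophages, but lysed cells spill this enzyme, so that kind of toxicity would raise the reading, including in wells given ML345 alone. Those wells stay at baseline. The lysates also retain abundant pro-caspase-1 and pro-IL-1β, so the cells and the precursors they need are still there. Exposure lasts only an hour, and the treated cells are actually protected from lysis. Toxicity therefore does not explain the result.

The student can conclude that ML345 dose-dependently inhibits the nigericin-induced NLRP3 inflammasome response in these macrophages, reducing IL-1β release, IL-18 release and pyroptosis by about 80% at the most effective dose. Because the compound was added after priming and the precursors remain plentiful, the effect lies in activation of the pathway. The parallel loss of cleaved caspase-1 places the block at or upstream of caspase-1 activation, which accounts for all three supernatant readings falling together.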